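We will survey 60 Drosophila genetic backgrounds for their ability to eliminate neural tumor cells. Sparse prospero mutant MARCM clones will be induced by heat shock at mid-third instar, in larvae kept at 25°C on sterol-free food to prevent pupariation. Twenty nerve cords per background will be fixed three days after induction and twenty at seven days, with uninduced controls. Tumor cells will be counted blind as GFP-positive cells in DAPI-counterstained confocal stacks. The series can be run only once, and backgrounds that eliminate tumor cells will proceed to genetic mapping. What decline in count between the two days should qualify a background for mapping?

Let's start with the decline we could resolve. If we guess a coefficient of variation of 50% among cords, twenty per day gives a standard error of about 0.16 on the log ratio of counts. A halving is then more than four standard errors, enough to make chance hits rare across 60 backgrounds, although sparse clones could be noisier than that. Differences in induction efficiency largely cancel within each background, uninduced controls reveal spontaneous clones, and blinding handles scorer bias. Lingering Gal80 would suppress the early count, so it would not create a decline.

But our day-seven animals have also spent four more days in sterol deprivation and developmental arrest. We recognize a tumor cell only while it makes enough GFP, and prolonged arrest could reduce Gal4-driven expression and protein synthesis. Living cells would then drop out of our count. Backgrounds may well differ in that response, so we could map a reproducible, heritable difference in reporter fading. DAPI cannot tell us which unlabeled nuclei belong to a tumor, and uninduced controls have essentially no clones to fade. A stricter cutoff might simply select the strongest fading.

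We therefore need to recognize tumors without GFP. Cells lacking prospero form clusters of ectopic neuroblast-like cells, which Deadpan staining can reveal. Clusters that persist without GFP would expose reporter loss, while normal neuroblasts in the same cord would show whether Deadpan itself remains detectable. We also sample only animals that remain alive and larval, so selective loss of heavily burdened larvae could mimic elimination.

No decline in GFP counts alone should qualify a background, because the risk of mapping tolerance of arrest is too substantial for a single run. We should co-stain for Deadpan at both times and record deaths and pupariation, then advance backgrounds with at least a halving, significant after multiple-testing correction, that is matched by loss of ectopic Deadpan cells and cannot be explained by lost larvae.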